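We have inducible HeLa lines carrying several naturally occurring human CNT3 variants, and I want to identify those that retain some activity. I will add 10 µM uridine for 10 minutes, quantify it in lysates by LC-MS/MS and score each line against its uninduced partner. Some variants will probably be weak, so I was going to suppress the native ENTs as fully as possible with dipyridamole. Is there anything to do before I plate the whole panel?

Yes, pilot the inhibitor on your wild-type line. Fuller blockade can raise uninduced uridine severalfold, possibly by holding in the cells' own supply, and that would compress the ratios of weak variants towards one. Evidence is limited to HEK293 cells, so measure induced/uninduced ratios in your HeLa cells with 5 µM dipyridamole, 50 nM nitrobenzylthioinosine and neither, each alongside substrate-free blanks. Use the condition with the best unsubtracted ratio, probably nitrobenzylthioinosine, regardless of which gives the strongest signal. Retest if you move to another substrate, because gemcitabine need not suffer this penalty.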